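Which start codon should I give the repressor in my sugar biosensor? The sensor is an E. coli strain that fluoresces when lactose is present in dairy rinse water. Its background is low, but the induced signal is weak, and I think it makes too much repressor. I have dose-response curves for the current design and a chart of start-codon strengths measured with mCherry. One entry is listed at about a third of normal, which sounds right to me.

Put N at all three start positions of the repressor gene and screen the resulting sensors directly. A codon giving a third of normal with mCherry could be nearly silent or nearly full strength on your repressor. Strength and rank depend on the coding sequence, even for common starts behind the same ribosome-binding site.

Grow about 190 clones, which gives a 95% chance of including any particular codon from an even pool. Read each with and without lactose beside the original sensor. Sequence those combining low background with strong induction, then remake them and repeat your curves.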